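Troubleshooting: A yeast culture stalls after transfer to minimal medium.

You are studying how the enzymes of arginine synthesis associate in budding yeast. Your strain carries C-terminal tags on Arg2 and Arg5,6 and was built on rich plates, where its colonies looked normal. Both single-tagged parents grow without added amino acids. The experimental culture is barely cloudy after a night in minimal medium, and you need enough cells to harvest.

Most people first remake the medium, then add arginine. Arginine may deliver cells, but it represses and inhibits the pathway under study and repairs nothing.

Suspect the tag combination. These two tags, each harmless alone, can together cause arginine auxotrophy. That happens even though cleavage of Arg5,6 should leave the tag on the reductase, away from the kinase that binds Arg2. Known contacts therefore cannot clear a pair.

Wash untagged, single-tagged and double-tagged cells. Spot tenfold dilutions from about OD 0.5 on rich medium, minimal medium, and minimal medium with 1 mM arginine. The pair is implicated if only the double-tagged strain fails on minimal medium and arginine rescues it. Confirm this in independent isolates, and repeat it in every genotype, because a mutation can change which pair fails.

Then use separate single-tagged strains, or move or change a tag and retest. The evidence is limited to plate growth in one strain background, so other tags or linkers may work.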